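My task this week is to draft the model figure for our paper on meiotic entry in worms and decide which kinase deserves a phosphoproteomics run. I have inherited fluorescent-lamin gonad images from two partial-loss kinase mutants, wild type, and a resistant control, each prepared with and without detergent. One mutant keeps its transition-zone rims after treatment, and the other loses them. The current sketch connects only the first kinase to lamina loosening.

Leaving out the second arrow is a claim, and both the figure and the sample choice depend on it. Washout alone doesn't justify that claim. A weakened kinase could leave lamin phosphorylated enough to dissolve in detergent without driving its usual relocation from the rim.

So I'll start with the gonads that never saw detergent. In a single confocal slice through each nucleus's middle, I'll measure mean rim and interior brightness, subtract background from each, and divide rim by interior. Within each gonad, I'll divide the average for crescent-shaped transition-zone nuclei by the average for mitotic nuclei. Those gonad scores are my replicates for comparing each mutant with wild type, which should come out under 1.

If the second mutant's score is shifted toward 1, its kinase stays in the model and remains a phosphoproteomics candidate. If both assays look normal, I'll write that this allele had no detectable effect. This readout has little validation and no accepted threshold, so our own scatter must guide sample size. Any arrow stays dashed, because neither assay demonstrates phosphorylation.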